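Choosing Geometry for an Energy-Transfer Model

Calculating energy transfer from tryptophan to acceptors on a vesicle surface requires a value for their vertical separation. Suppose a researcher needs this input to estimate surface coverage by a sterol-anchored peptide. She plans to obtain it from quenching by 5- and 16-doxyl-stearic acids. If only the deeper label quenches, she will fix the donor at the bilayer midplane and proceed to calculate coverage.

The sterol anchor makes that input unsafe. Lipid-tagged, self-assembling, PEG-linked VIKI peptides in POPC show this pattern with tryptophan at least partly water-exposed. In other constructs it establishes neither burial nor exposure.

She should compare acrylamide slopes (I0/I = 1 + Ksv[Q]) and emission spectra with and without vesicles. A mostly preserved slope and a red shift indicate at least partial exposure. A falling di-8-ANEPPS excitation ratio (455/525 nm, emission 670 nm) confirms binding.

Since none of these supplies depth, she should calculate coverage across donor positions from aqueous to buried and report the range.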